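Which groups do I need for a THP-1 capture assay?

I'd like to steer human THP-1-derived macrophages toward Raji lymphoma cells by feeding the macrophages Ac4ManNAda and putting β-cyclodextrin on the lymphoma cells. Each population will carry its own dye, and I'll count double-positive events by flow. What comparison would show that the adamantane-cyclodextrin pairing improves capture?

Most people would compare labeled with unlabeled macrophages, but that could confuse binding with activation. In RAW 264.7 cells, 400 µM Ac4ManNAda for 48 h alone produces roughly LPS-level CD86 and migration. Whether human macrophages follow suit is unsettled, so check CD11b and CD86 without cyclodextrin, alongside solvent, amantadine and ManNAc controls.

Then offer one labeled batch unmodified, cyclodextrin-tagged and amantadine-blocked tagged Raji cells. If labeling raises either marker or capture of unmodified cells, make labeled macrophages with unmodified targets your baseline, and credit only the blockable excess to recognition.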